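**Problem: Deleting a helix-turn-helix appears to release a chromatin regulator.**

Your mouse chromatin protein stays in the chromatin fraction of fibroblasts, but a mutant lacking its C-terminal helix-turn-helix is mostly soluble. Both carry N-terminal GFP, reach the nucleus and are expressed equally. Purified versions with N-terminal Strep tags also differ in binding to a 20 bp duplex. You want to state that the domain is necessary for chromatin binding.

This pattern can arise in two ways. The domain may supply an indispensable contact, or the protein may have a second binding surface that the tag obstructs. In the latter case, only the mutant suffers, because the intact protein still has its main contact. Equal expression, nuclear entry and a functional full-length fusion cannot distinguish these explanations. How often tags do this is unknown, so test your own constructs.

1. Most importantly, compare untagged proteins. Cleave the purified pair and remove tag, protease and uncleaved protein. In fibroblasts, detect untagged versions with an antibody against a shared region, or add a C-terminal GFP pair.
2. Titrate against about 1 nM duplexes of 20, 40 and 60 bp, with matched buffer and GC content. Longer DNA can expose contributions that short DNA hides.
3. At each length, divide the tagged KD(mutant)/KD(intact) by the untagged ratio. A quotient differing from one beyond replicate error indicates interference.
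4. Check whether the deletion disrupts oligomerization.

Claim necessity only if binding is lost under all these conditions. Where they disagree, rely on the untagged proteins.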